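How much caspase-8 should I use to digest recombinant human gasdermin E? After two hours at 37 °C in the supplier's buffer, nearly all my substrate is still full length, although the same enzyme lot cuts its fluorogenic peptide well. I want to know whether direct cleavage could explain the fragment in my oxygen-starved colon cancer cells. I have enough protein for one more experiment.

Spend it on pH before dose. Oxygen-starved cells can acidify, and peptide activity does not show that a buffer suits your protein. Run 2 µM gasdermin E with and without 100 nM caspase-8 at pH 7.4, 7.0 and 6.5, and put the 0, 30 and 120 minute samples on one gel. This cleavage is weak in ordinary buffer but markedly better at 6.5. It occurs at Asp270, the caspase-3 site, and apparently needs no caspase-3 in acidified cells. Support is still limited, so measure your cells' internal pH and knock down each enzyme individually.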